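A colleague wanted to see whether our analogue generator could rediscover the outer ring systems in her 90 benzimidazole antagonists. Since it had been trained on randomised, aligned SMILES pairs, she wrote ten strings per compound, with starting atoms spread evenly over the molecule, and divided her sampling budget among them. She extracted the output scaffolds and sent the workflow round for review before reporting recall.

Pairs aligned for training tend to share their openings, and the resulting model apparently keeps what it reads first. Many of her strings thus protect outer rings while inviting changes to the benzimidazole. She should generate shuffled SMILES, keep one per compound that opens with the core and completes it soonest, and spend the budget there. Forcing those core tokens during decoding, with substitution sites left open, may help a little more. The advantage over scattered starts is unmeasured, so she should compare recall and core retention at equal budgets.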